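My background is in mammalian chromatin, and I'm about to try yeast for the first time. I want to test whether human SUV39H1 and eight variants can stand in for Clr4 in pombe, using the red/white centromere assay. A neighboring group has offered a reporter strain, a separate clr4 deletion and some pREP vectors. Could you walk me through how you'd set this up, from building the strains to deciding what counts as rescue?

Cross clr4∆ into the reporter strain and verify by PCR. You need leu1-32 for LEU2 pREP selection and the same mutant endogenous ade6 allele throughout. Unrescued clr4∆ tends to be nearly white with ade6-M210 but pink with ade6-DN/N. Shades vary between labs, so check your empty vector control before calling pink partial rescue.

- Test wild-type SUV39H1 first, since rescue may be partial. Try N-terminally tagged cDNA in pREP1, pREP41 and pREP81 (strong to weak), alongside Clr4, empty vector and catalytically dead SUV39H1.
- Transform using lithium acetate, selecting on EMM with thiamine and without leucine.
- Grow three transformants each without thiamine for 24 to 48 hours, then spot on that medium with 10 mg/L adenine for five days at 30°C.

Rescue means redder colonies than both negative controls, plus restored centromeric H3K9me2/3 by ChIP. Compare variants at the lowest rescuing expression, checking protein by western. If plasmids give mottled colonies, integrate. If wild type fails, try its catalytic domain in Clr4.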